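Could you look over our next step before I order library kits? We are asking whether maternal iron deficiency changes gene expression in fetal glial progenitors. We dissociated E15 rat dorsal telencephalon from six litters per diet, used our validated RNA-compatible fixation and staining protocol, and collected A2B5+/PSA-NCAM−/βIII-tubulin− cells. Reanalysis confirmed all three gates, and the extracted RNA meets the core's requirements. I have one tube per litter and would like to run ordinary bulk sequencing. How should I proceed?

A bulk profile arises by pooling RNA from every cell that reaches the collection tube, so its meaning depends on what the gates admit. With only A2B5 and PSA-NCAM, this tissue yields mostly postmitotic neurons, and only about a fifth of the cells are candidate progenitors. Such preparations need around seven days with bFGF on fibronectin/laminin, including two passages, during which the neurons die or fail to attach.

Your third gate excluded βIII-tubulin+ cells, so those neurons have already been removed. Go ahead with the RNA you have.

1. Archive the sort plots, staining controls and reanalysis files with the sample records, since they document what was sequenced.
2. Choose the library chemistry that you validated for fixed material, and use the same RNA input for all twelve tubes.
3. Prepare the libraries together if possible. Otherwise, put equal numbers from each diet in every batch. Pool the indexed libraries across lanes and sequence to similar depth.
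4. Check read quality, align to the rat genome and count reads per gene. Review mapping rates, duplication and a principal component plot for failed libraries or swapped labels.
5. Filter out genes with very few reads, and analyse raw counts in DESeq2 with diet as the factor of interest. Include preparation batch if there was more than one. Each litter is one replicate, because the diet was given to the dam.
6. Report log2 fold changes with their uncertainty, using a false discovery rate chosen beforehand, such as 5%.

In your methods, describe the cells as fixed and sorted directly from tissue, and list all three markers. There is no reason to repeat the collection with a culture stage. A week in a common, iron-containing medium could obscure the dietary effect that you want to measure.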